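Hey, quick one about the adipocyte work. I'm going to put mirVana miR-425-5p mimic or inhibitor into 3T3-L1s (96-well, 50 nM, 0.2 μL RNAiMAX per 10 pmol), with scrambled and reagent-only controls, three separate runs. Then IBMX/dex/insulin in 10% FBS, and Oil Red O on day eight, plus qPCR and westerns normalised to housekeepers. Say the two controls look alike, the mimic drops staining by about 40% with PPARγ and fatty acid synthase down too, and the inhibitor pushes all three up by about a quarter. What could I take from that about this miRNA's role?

I'm picturing a preadipocyte taking up the lipid complexes over a few hours and loading the mimic into Argonaute, or having its own miR-425-5p tied up by the inhibitor. Then the cocktail arrives, it divides once or twice, and it switches on C/EBPβ followed by PPARγ. The oligo is diluted and fades by day eight, but with induction within a few days of transfection, it should be active when the cell commits. The later staining records that decision.

Could the cell simply be poisoned? Losing cells would reduce staining, and a thinner monolayer differentiates poorly. But the dose is ordinary, the amount of RNAiMAX is modest, and scrambled looks like reagent alone. The mimic would need substantial sequence-specific toxicity to remove 40% of the staining and also lower markers normalised to housekeepers. Even then, that wouldn't explain why the inhibitor raises all three readouts. I think toxicity is unlikely to be the explanation.

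I also wonder whether the mimic floods the cell and represses targets that the natural miRNA never would. That could inflate its effect, but the inhibitor acts on the cell's own supply and gives the opposite result. Two unrelated artefacts would have to line up across lipid, RNA and protein, which seems much less likely than real regulation. The smaller inhibitor response makes sense, since it can only remove the repression already present.

So I'd take this as good evidence that miR-425-5p restrains adipogenic differentiation and lipid accumulation in 3T3-L1 cells, and that endogenous levels contribute. I wouldn't yet call PPARγ or fatty acid synthase direct targets, because both fall whenever fewer cells differentiate. Early cell counts and C/EBPβ measurements would help locate the affected stage, and a 3′UTR reporter with a mutated seed site would test a candidate target.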